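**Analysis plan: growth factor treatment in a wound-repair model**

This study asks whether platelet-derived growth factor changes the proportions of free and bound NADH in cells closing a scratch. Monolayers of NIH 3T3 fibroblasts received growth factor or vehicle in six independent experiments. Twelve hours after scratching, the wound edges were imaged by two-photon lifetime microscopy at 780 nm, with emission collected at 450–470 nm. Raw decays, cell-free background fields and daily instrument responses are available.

**Rationale.** We will use the conventional assignment of fast decay to free NADH and slow decay to bound NADH. That assignment becomes unsafe in wound models containing keratinocytes, where keratin adds a signal of about 1.5 ns to the slow term, increasingly so from about 780 nm. Those models need excitation at 720–750 nm, a wavelength sweep and keratin controls. Our monolayers consist of fibroblasts, whose cytoplasmic intermediate filaments are made of vimentin. The existing images are therefore suitable, and no keratin experiments are planned.

**Procedure.**

1. We will confirm that laser power and detector settings match between conditions, and use the cell-free fields to assess background.

2. An analyst blinded to treatment will outline the cytoplasm of wound-edge cells, excluding nuclei, debris and saturated pixels.

3. Neighboring pixels will be binned to give enough photons for stable fitting. The same binning and minimum count will apply throughout.

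4. Each decay will be modeled as a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with that day's instrument response. Fits with structured residuals will be rejected under rules fixed before unblinding.

5. For each cell, we will calculate the free-to-bound ratio, a₁/a₂, and the amplitude-weighted lifetime, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). The latter is generally more repeatable than individual components, so its distribution will be shown alongside the ratio.

6. Cell values will be summarized by condition within each experiment. We will report the mean paired difference and its 95% confidence interval, treating the experiment as the unit of replication.

**Interpretation.** A higher ratio with a shorter τm will be read as a shift toward free NADH, and the reverse as a shift toward bound NADH. As in any cellular autofluorescence measurement, the signal includes NADPH and minor protein fluorescence, and it does not directly measure metabolic flux.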